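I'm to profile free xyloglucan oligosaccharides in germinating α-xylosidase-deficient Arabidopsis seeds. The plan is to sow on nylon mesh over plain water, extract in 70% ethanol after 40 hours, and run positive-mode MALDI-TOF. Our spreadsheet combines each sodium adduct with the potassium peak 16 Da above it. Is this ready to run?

Sugars carried over from the medium would be the usual worry, but plain water supplies none. I'm less comfortable that the spreadsheet names things by position alone, since whatever shares a position inherits the name. People measuring DNA nicks meet this when fluorescent impurities migrate with their DNA and pass for incorporated label.

My equivalent of their band is m/z 1101. Potassium in place of sodium adds 15.974 Da, oxygen adds 15.995, and routine TOF merges them. I could inflate the unmodified sugar and lose a major product.

So the plan isn't ready, because these seeds can hold substantial oxidized oligosaccharide. I'll add high-resolution negative-mode LC-MS/MS and search for each deprotonated sugar and its partner 15.995 Da higher, starting with 1061.341 and 1077.336. If the latter fragments to 941, losing 136 Da rather than 120, the oxygen is on the reducing-end residue, and that form gets its own column.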